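Seeing no miR-124 on an early microRNA panel, you might decide that your induced neurons lack it. It can actually be their most abundant microRNA. The panel misses it for unknown reasons, whereas quantitative PCR finds it.

Similarly, PCR mapping of plant transposons can recover one end of an insertion plentifully and miss the other, probably through local sequence effects. Insisting on both ends throws away real insertions, despite deep sequencing.

Both methods have selective blind spots that persist on repetition.

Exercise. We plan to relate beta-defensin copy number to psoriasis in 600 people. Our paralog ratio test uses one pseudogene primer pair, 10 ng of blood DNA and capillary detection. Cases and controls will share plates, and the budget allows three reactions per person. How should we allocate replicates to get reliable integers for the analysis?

Solution. Identical replicates would send every copy through the same selective step. A copy with a primer-site variant is our missing microRNA or insertion end, and would fail all three times. Some fours would become confident threes, distorting the estimated risk per copy.

A single pair counts only amplifiable copies, so spend the three reactions on three different ratio tests. Choose non-overlapping primer sites and different reference loci, preferably targeting functional genes. Apply them to everyone, since tight clustering cannot reveal dropout. Tabulate signed differences, and investigate any subset reading one lower in one assay before averaging. Where only the original test succeeds, enter its observed integer with a qualification, such as "3 detected, 4 not excluded".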